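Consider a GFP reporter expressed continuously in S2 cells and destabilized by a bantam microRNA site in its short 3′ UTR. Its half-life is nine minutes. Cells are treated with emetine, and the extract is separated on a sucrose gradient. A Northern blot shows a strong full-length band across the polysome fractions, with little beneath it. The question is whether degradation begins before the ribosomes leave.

This blot cannot exclude decay on ribosomes, because newly made transcripts keep the intact band dominant. Repeat the experiment with transcription stopped for about one half-life before the ribosomes are frozen. Give actinomycin D at 5 µg/mL for nine minutes, add emetine to 100 µg/mL in the same medium, and harvest ten minutes later. Existing messages enter decay without being replaced, so total signal falls while the proportion of fragments rises. Shortened polysomal RNAs recognized by a 3′ coding probe, but not a 5′ one, indicate decay following behind the ribosomes.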